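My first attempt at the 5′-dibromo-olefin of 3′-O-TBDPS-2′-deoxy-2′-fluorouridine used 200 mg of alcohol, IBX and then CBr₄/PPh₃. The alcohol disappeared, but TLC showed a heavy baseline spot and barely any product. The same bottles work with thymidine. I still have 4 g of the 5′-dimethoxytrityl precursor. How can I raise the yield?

The usual response is to dry everything harder and push the olefination, but heat and time will not convert that polar product. Your unprotected uracil may have consumed the aldehyde, though this explanation remains tentative.

Take a little of your tritylated stock and install an N3 benzoyl using 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine, allowing 3–4 hours at room temperature. Work up, remove the trityl, purify, and repeat your two reactions. Together they should now give around 50%. Confirm that on this portion before committing the rest.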